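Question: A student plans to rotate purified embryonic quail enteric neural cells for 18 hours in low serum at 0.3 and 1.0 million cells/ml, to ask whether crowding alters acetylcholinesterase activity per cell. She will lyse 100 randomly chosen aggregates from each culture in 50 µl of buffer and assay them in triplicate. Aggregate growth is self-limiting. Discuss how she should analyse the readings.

Model answer: The design uses a count of assemblies as a measure of their contents. This fails if the conditions change assembly size, which a growth limit does not prevent. Concentrated material may initiate more clusters, leaving less for each, and they may remain small if fusion is poor.

That explanation is untested, but these aggregates keep a similar diameter only from about 0.17 to 0.5 million cells/ml. At 1.0 million they are smaller and should be disproportionately numerous. A hypothetical 20% reduction in diameter would halve the cells in her lysate, mimicking enzyme suppression.

She therefore cannot treat equal aggregate numbers as equal cell numbers. She should measure DNA in each lysate and express activity relative to it, averaging the triplicates and comparing across independent preparations. She should also size at least 50 aggregates per density, to establish how far diameter falls in her own cultures.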